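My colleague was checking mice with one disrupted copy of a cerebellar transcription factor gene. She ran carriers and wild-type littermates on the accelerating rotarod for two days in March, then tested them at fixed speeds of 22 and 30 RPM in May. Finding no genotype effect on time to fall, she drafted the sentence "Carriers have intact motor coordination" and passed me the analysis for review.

Time on the rod comes from coordination combined with learned skill, and these mice had two days of lessons in March. Carriers could have profited more than their littermates, erasing a real deficit at both speeds. We cannot assume they had forgotten by May.

I would change her sentence to "Previously trained carriers showed no detectable impairment, although practice may have concealed one." She should then test untrained littermates, or run her mice on both an unfamiliar reversing rod and the familiar speeds. Impairment appearing only without relevant practice would suggest compensation.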